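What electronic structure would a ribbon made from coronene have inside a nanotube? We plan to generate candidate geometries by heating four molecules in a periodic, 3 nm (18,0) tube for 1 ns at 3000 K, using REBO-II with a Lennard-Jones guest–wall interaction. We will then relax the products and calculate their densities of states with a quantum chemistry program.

Each density of states comes from a geometry, and each geometry comes from whichever bonds break and form during the hot run. With normal C–H strength, hydrogen prevents complete fusion, so the spectrum would describe fragments. With slightly too much weakening, it could describe a clump or cage. A ribbon spectrum therefore depends on first hitting the narrow interval between these outcomes.

In REBO-II, C–H attraction is proportional to exp(−βr), so a larger β means a weaker bond. Set this exponent alone to 1.54 Å⁻¹ in place of 1.4344, bringing the isolated bond to about 3.8 eV, and leave all hydrogen present. Because this choice is tuned to yield ribbons, it supplies candidate structures without showing what coronene really prefers to form.

Next, count hexagons and exclude cages by calculating d = (1/N) Σ|n·(rᵢ − c)|, where rᵢ are the N guest positions, c is their centroid and n is their best-fit plane's unit normal. Adjust β by +0.01 for hydrogen-rich remnants or −0.01 for clumping or curling. Send only hexagon-rich ribbons with small d to the electronic calculation.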